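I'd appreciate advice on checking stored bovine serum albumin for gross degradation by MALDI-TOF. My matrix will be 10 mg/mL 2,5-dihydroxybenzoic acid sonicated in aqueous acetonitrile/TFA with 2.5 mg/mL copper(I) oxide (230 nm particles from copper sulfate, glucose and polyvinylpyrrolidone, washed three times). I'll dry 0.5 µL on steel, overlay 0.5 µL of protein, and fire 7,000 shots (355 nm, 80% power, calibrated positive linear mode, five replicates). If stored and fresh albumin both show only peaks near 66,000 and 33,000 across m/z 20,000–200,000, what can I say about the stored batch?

I'll follow the albumin from the storage tube, where it could stay intact, be cleaved or aggregate. Precipitate would never reach my pipette, and noncovalent aggregates would largely separate in the acidic matrix. Cleaved chains could also stay joined by albumin's 17 disulfides and fly at almost the intact mass. That could hide a few nicks, but the disulfides form local loops, so I'd expect extensive proteolysis to release fragments and erode the parent peak.

On the plate, the protein redissolves some DHB and meets the oxide, any copper dissolved by the acid, and residual PVP. Could these give high-mass ions of their own? A 230 nm particle weighs roughly tens of billions of daltons, far beyond the window, while copper and DHB clusters fall mostly far below it. PVP could lie within range, but after three washes I'd expect at most a broad background, which would not imitate two discrete peaks at albumin's singly and doubly charged positions. A matrix-only spot would confirm this cheaply. Copper adducts might broaden both samples' peaks, but at about 63 Da each they are unlikely to conceal the loss of many kilodaltons.

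At the detector, anything below m/z 20,000 goes unrecorded, and a half-sized fragment could sit beneath the 33,000 peak. For gross cleavage to escape me, though, nearly all its products would have to fall in those places, without the intermediate fragments that partial digestion usually leaves. That seems unlikely, particularly if peak widths and the 33,000 to 66,000 ratio match the fresh sample.

I would therefore assign the peaks to singly and doubly charged albumin and report that the stored batch contains full-mass protein, with no gross degradation detectable between m/z 20,000 and 200,000. Provided it dissolves clear, it passes your check. This does not establish native folding or exclude minor nicking, oxidation or aggregation.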